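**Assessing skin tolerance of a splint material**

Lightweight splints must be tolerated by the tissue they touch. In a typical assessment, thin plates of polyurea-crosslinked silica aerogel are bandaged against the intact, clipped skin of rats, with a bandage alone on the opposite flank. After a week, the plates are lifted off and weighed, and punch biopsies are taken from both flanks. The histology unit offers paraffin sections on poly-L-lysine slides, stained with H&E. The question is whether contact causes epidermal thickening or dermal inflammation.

The unit's routine preparation suits these biopsies. Special mounting is needed when a paraffin section passes through the aerogel itself, as with an implant embedded in its surrounding tissue. The material then tends to come away from poly-L-lysine, silane and Superfrost slides early in staining, leaving a gap, and egg albumin-coated glass is the preferred starting point. Here the plates lay outside intact skin and were lifted off before sampling. The blocks will contain only skin, so there is no reason to change the coating.

1. Record any redness, swelling or abrasion at each site, and label the biopsies by animal and flank.
2. Fix them promptly in 10% neutral buffered formalin, giving test and control samples the same fixation time.
3. Process them into paraffin and embed them on edge, so that the blade passes perpendicular to the skin surface. Orientation matters most here, because an oblique cut makes normal epidermis look thickened.
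4. Cut 5 µm sections onto the poly-L-lysine slides and dry them thoroughly.
5. Dewax, rehydrate, stain with H&E, dehydrate, clear and coverslip, keeping both flanks of each animal in one batch.
6. Check for folds, tears and tangential cuts, and recut where necessary.
7. Conceal the treatment labels. Measure the living epidermis at regular intervals between hair follicles, and grade dermal inflammation on a scale agreed beforehand. Avoid the crushed edges of the punch.
8. Average the thickness readings for each site, and compare plate and bandage-only sites as pairs. The number of rats is the sample size.

Interpret the findings as in any skin contact test. Clipping and bandaging can themselves irritate skin, and the opposite flank accounts for those effects. Thickening or inflammation beyond that baseline indicates a response to wearing the plate, which may include pressure and rubbing as well as the material itself.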